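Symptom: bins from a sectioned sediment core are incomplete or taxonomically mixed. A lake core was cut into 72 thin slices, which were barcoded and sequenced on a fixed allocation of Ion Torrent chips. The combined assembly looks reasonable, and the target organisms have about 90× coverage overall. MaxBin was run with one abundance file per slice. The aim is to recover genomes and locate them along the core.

The telling figure is 90× divided by 72, or roughly 1.25× per slice. Short contigs then collect so few reads that coverage-based binners can mistake chance fluctuations for abundance differences, whichever instrument produced them.

To retain the spatial resolution, rebin from counts. Tabulate raw mapped reads per slice for contigs above 1 kb and fit a multinomial mixture with MetaGen, selecting the cluster number by minimum BIC. This treats each contig's reads as draws from its genome's distribution across slices. Zeros are expected, and additional slices add information. Organisms with proportional depth distributions will still be difficult to distinguish.

To stay with MaxBin on the next core, spend the same allocation on 10–15 contrasting layers at 6–9×, accepting that narrowly distributed organisms may be lost. Keep their abundance files separate, since one merged profile removes the contrasts.

Support for these remedies is largely simulated, and findings vary among groups. Test both on a simulated core at 90×, scoring precision, recall and adjusted Rand index, then assess the real bins using single-copy genes.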